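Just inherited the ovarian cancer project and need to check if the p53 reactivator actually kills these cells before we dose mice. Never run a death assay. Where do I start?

Start with annexin V and propidium iodide staining by flow cytometry, alongside cell counts. It is forgiving for a beginner and measures death directly, whereas MTT or CellTiter-Glo signals also fall when cells merely stop dividing.

First check your lines' TP53 status against the compound. MDM2 inhibitors need wild-type p53, which most high-grade serous lines lack, while mutant reactivators need a suitable mutant protein. Include a p53-null control, ideally a knockout of your line, or otherwise SKOV3. Killing that persists there is p53-independent.

Seed about 100,000 cells per well in six-well plates. The next day, add vehicle or five doses in threefold steps around the reported IC50, keeping DMSO constant at 0.1% or less. Harvest at 24, 48 and 72 hours. For a positive control, try 1 µM staurosporine for six hours to overnight. Count a spare well at dosing so that you know the starting number.

Keep the medium when harvesting, because the dead cells float. Detach the rest gently with Accutase, pool, wash, and stain for 15 minutes in the kit's calcium-containing binding buffer. Run within an hour with unstained and single-stained controls, and ask the core staff to help with gating so that shrunken cells aren't excluded. Annexin-only cells are early apoptotic, and double positives are dead. Do three independent runs. Without a cytometer, use CellTox Green on a plate reader.

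A dose-dependent rise in dead cells, especially with counts below the starting number, means killing. Flat counts with little staining mean arrest. Blot for p21, PUMA and cleaved PARP at 24 hours to check the mechanism, and replate 500 cells per well without drug for two weeks to see whether survivors recover.

If you see only arrest, bear in mind that plastic can hide p53-driven death. That may not apply to your lines, so check by comparing drug and vehicle on colonies embedded in Matrigel, staining the intact gels with calcein AM and ethidium homodimer at 72 hours.

I'd move to mice if you see p53-dependent killing or lasting arrest at concentrations achievable in vivo. Arrest in a dish can still become regression in a tumor, so in that case begin with a small pilot and stain for cleaved caspase-3.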